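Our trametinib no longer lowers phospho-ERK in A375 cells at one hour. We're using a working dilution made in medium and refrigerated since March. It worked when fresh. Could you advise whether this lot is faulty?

The lot is probably fine, since it worked when fresh. Your working dilution is the likely problem, because trametinib is poorly soluble in water and can precipitate, stick to plastic or degrade during storage in medium.

1. Make a fresh dilution from your DMSO stock, warming the stock first to dissolve any crystals.
2. Treat A375 cells for one hour at 10 and 100 nM, alongside the old dilution and matched DMSO. Fresh drug should strongly suppress phospho-ERK relative to total ERK. If it does, discard the March dilution.
3. If both fail, prepare new stock from powder and test it beside another MEK inhibitor, such as 10 µM U0126. Contact the supplier if only the comparator works.

In future, keep single-use DMSO aliquots at -80 °C and dilute on the day.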